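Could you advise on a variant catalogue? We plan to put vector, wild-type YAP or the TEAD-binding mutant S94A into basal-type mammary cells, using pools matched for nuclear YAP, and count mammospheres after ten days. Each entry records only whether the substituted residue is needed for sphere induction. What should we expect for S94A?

Poor nuclear delivery is the obvious worry, but your matched pools cover that.

You are relying on one substitution, and a residue with several jobs can lose them together, so that one job gets all the blame. For example, trimming a protein's docking tail for the adaptor 14-3-3 also impairs the phosphorylation that docking requires, exaggerating the apparent loss of affinity.

That mistake needs someone to assign the defect to a particular function. S94A weakens association with serum response factor as well as TEAD, and it would mislead anyone asking whether spheres require TEAD, whose depletion actually increases them. Your catalogue, however, asks only about the residue. The answer is the same however many partners let go.

Run the three pools as planned. Expect wild-type YAP to raise sphere counts and S94A to stay near vector. If so, enter serine 94 as required for sphere induction.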